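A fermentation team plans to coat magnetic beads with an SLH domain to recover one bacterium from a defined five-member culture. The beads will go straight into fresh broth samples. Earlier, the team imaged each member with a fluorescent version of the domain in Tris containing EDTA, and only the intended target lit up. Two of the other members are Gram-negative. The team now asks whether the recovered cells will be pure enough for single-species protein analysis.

1. Do the images predict a pure harvest?

They do not. The beads will meet untreated surfaces, whereas EDTA may have removed ligands from the imaged cells by disturbing lipopolysaccharide or S-layers. Any dark member might be captured.

2. Can the Gram-negatives be excused from retesting?

They cannot, because bacteria without the classical SLH ligand may still bind through something else.

3. What should precede making the beads?

Label all five members with and without EDTA, scoring intact cells against controls. Any nontarget that labels untreated is a potential contaminant, whatever its treated result.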